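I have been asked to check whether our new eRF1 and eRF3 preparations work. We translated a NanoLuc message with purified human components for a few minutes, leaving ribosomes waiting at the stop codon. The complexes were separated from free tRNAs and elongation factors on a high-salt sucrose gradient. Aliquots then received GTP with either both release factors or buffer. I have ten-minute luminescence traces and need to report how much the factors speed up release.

Can I trust the buffer wells as a baseline? In a complete translation mixture left for hours, luciferase activity can stay nearly intact without release factors, apparently because a mismatched aminoacyl-tRNA eventually decodes the stop and the lengthened enzyme still works. Labs differ on this, so in such a mixture I would check a blot for longer products that survive RNase A.

These complexes, however, were made within minutes and then separated from free tRNAs and elongation factors. Nothing in the wells can carry a ribosome past the stop. This is a direct release assay, so the ordinary comparison is right and I do not need to size the products.

I will subtract each well's starting signal, fit the early linear part of its trace, and average the slopes across replicates. The slope with factors minus the slope with buffer gives the factor-dependent release signal per minute. I will report that difference with its uncertainty, adding the ratio if the buffer slope is measurable. If the factors barely beat buffer, I will question the preparations.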